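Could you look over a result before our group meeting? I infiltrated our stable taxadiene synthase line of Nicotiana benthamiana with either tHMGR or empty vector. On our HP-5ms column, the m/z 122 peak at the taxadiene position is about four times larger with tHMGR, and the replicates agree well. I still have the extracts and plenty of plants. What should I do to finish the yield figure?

A native compound that rises with tHMGR in this plant shares taxadiene's ions at m/z 272, 257, 122 and 107 and elutes only about 0.1 minute earlier. It could explain your entire increase, however good the replicates are. Infiltrate wild-type plants with tHMGR, since your line always carries the synthase. Run full scans and look for 218, 203, 175 and 147 in those extracts and on your peak's leading edge. If they appear, change the oven program or column until the compounds separate. Plot only resolved taxadiene, or call the effect undetermined.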